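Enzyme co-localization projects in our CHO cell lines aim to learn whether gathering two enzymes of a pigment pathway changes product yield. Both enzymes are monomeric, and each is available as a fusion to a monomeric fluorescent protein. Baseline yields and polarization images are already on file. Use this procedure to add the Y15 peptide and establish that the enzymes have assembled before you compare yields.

The tempting first attempt is to append Y15 to each fusion and look for granules. However, Y15 can assemble weakly at the extreme C-terminus, and assembled monomers can look diffuse.

1. Put full-length Y15 and a short glycine linker at each N-terminus. If that end must stay free, use fusion, linker, Y15, HA, stop, so that the tag is not last.
2. Compare both designs with a tail-free version at matched expression, because the rule has little evidence behind it and may differ for enzymes.
3. Include untagged and central-proline controls to establish baselines.
4. Measure each fusion separately. Subtract untransfected-cell background from the parallel and perpendicular channels, then calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G corrects detector bias. Lowered r suggests clustering even without granules.
5. Co-express a Y15-tagged tetrameric scaffold if you want visible granules, since these appear to depend on cargo oligomerization.
6. Co-precipitate the two differently labeled enzymes before comparing yields, because low r alone does not show that they share an assembly.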